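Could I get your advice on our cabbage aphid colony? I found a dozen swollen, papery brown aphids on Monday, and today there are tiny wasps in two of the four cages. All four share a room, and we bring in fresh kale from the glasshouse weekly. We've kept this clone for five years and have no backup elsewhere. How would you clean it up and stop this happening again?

Those are parasitoid mummies, probably from Diaeretiella rapae brought in on the kale. The clone should be recoverable, but treat all four cages as exposed.

1. Today, move 40 to 50 active adults, mostly from the wasp-free cages, to another room. Keep them in ones or twos in ventilated pots on washed, insecticide-free leaves.
2. Transfer their newborns to fresh pots daily for several days. Parasitized mothers can look healthy, but don't pass wasps to their young.
3. Hold these lines at about 20°C with 16-hour days for three weeks, discarding any pot that develops mummies. If all do, repeat with newborns from the survivors.
4. Keep the old cages as insurance, removing mummies and wasps daily. Once the new lines are breeding, bag and freeze the contents for 48 hours and wash the cages.
5. Leave the room free of aphids for two weeks with yellow sticky traps up, then restock.

For prevention, grow kale from seed indoors under mesh of about 0.2 mm. If you must use glasshouse plants, cage them for two to three weeks and reject any with aphids or mummies. Stray cabbage aphids could also replace your clone unnoticed, so found lines from single females and genotype them if you have reference material.

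Once they're clean, keep a duplicate colony in another building.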